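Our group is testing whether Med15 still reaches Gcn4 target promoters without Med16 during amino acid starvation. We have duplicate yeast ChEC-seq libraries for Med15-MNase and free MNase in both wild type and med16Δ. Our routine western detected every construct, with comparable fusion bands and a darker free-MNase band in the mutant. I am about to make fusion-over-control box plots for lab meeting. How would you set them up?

Divide upstream signal by transcription end site signal from the same library, and give free MNase its own boxes. That darker band suggests the deletion has raised your control's expression. Extra cleavage can persist after depth scaling, so fusion-over-control plots could show Med15 leaving promoters it still occupies. Gene ends are accessible, should carry no Mediator, and share each sample's enzyme exposure.

Take U from the strand-aware 500 bp upstream of each transcription start and T from the 500 bp centered on the corresponding end. Scale to counts per million, average the duplicates if they agree, and omit ends with unreliably low counts. Plot E = log2(U/T) for all four strains. Report mutant minus wild-type E across your predefined Gcn4 targets, comparing genotypes with a Wilcoxon rank-sum test.

The two control boxes should sit low and level, well under wild-type Med15. Withhold any binding conclusion if they separate as much as the fusion boxes, or if med16Δ selectively changes gene-end accessibility. Validation of this ratio is still sparse, so follow up with ChIP.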